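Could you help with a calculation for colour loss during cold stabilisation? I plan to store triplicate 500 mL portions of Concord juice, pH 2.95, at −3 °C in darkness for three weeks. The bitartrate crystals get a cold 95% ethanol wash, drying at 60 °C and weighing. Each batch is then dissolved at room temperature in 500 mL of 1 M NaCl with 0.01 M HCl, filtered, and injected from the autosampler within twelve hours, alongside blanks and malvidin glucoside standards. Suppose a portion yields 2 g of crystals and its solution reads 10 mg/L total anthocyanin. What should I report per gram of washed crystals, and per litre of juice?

Report 2.5 mg of anthocyanin per gram of washed crystals and 10 mg per litre of juice, both as malvidin glucoside equivalents.

The solution contains 10 mg/L × 0.500 L = 5 mg of pigment. Dividing by 2 g gives 2.5 mg/g, or 0.25% by mass. Those crystals came from 0.500 L of juice, so the same 5 mg corresponds to 10 mg/L. This matches the instrument reading because your juice and dissolution volumes are equal.

Could pigment decay during the wait in the autosampler and make these figures low? That would need a lifetime of hours to a few days. The bitartrate will buffer your acid to roughly pH 3, where anthocyanins at room temperature generally fade over weeks or longer, and the salt does not appreciably hasten that. Any loss within twelve hours should be small compared with the variation among portions, so no correction is needed.

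Calculate each portion from its own crystal mass and reading, then give the mean and standard deviation of the three as anthocyanin recovered from the washed crystals.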